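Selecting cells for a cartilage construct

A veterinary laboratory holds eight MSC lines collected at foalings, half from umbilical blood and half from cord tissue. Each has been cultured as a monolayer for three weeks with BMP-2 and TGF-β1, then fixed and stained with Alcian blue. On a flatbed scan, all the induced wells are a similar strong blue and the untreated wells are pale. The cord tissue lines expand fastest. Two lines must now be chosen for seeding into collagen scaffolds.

The scan cannot show whether the blue is inside the cells or between them. Lines that make little cartilage can stain just as strongly through intracellular colour alone. Pale controls do not exclude this, because cellular staining can appear with induction.

Examine the wells at 20× in brightfield and phase contrast. Disregard blue that follows cell bodies and leaves clear gaps. Choose among lines whose stain extends between and beyond cells, reproducibly more than in controls. The evidence for this screen is qualitative, so confirm the choice in 3D.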